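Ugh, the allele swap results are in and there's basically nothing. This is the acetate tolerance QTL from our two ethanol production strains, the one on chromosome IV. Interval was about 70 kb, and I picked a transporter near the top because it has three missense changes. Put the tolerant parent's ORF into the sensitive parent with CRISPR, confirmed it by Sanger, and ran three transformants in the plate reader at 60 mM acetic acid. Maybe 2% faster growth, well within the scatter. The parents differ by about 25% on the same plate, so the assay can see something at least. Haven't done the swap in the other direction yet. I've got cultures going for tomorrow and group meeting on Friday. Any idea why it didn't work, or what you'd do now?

Most likely it's the wrong gene: 70 kb holds about 35, and three missense changes are weak evidence. The cause could also be the transporter's promoter, which your swap left behind, or the effect may need the tolerant background. And if this QTL contributes only a few points of that 25%, three transformants could miss it.

Tomorrow, run eight or more wells per transformant alongside both parents, randomized, at 60 mM and a harsher dose, with pH fixed near 4.5.

Next, I'd do reciprocal hemizygosity in the hybrid, which tests promoter and ORF together. If the two deletions grow alike, swap blocks of 10 to 15 kb across the interval, ideally in both directions. For Friday, report no detectable effect of the ORF alone, with its confidence interval.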